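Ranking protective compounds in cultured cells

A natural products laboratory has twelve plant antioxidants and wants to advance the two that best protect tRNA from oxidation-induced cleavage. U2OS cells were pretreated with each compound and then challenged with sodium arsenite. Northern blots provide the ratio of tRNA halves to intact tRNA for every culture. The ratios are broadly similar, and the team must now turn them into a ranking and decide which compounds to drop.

The challenge was arsenite, whose cleavage of tRNA resists even the reference antioxidant N-acetylcysteine (NAC). An effective compound could therefore score as inactive, and none should be dropped yet.

Repeat the assay with 100 µM menadione for 2 hours, a challenge whose effect NAC abolishes. Menadione both liberates RNases from RNH1 and oxidatively inhibits the RTCB ligase, giving abundant halves. Arsenite produces only the first change and hydrogen peroxide only the second.

Include vehicle, each compound alone, and 5 mM NAC with and without menadione. Experience differs among laboratories, so establish that NAC protects before scoring anything. Probe for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, and calculate the cleaved fraction, F, as halves divided by halves plus intact tRNA. Then rank by this formula:

Protection = (F with menadione − F with menadione and compound) / (F with menadione − F with vehicle).

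Thiols such as NAC can react directly with menadione, so validate the assay with a non-thiol antioxidant too. Finally, check whether the leaders suppress precursor tRNA-Tyr fragments, which would suggest preserved RTCB activity.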